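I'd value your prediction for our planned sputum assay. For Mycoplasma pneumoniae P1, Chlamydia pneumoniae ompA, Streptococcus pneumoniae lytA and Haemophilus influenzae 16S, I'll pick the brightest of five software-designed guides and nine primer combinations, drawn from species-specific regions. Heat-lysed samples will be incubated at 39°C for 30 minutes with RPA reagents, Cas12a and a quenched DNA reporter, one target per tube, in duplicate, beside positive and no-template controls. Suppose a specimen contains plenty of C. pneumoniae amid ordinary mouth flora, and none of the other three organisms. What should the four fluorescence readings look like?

My first expectation is one bright tube and three dark ones. Plenty of C. pneumoniae means plenty of ompA template, which RPA should amplify well within 30 minutes, activating Cas12a to cut the reporter. Each target has its own tube, so that activated enzyme cannot affect the other readings.

What could undo that is the mouth flora. Streptococcus mitis and its relatives can carry lytA homologues, and commensal Haemophilus species have 16S sequences close to that of H. influenzae. Choosing the brightest guide selects for activity and does nothing to exclude those organisms. Had you drawn the candidates from anywhere in those genes, I would be worried about both tubes, particularly as RPA tolerates a few primer mismatches.

But you are choosing among candidates already restricted to species-specific regions, which I take to mean regions that differ from those close relatives. To give a strong false signal, a commensal would have to be amplified by both primers and also provide a good enough guide match, normally beside a suitable PAM. Similarity across the rest of the gene would not accomplish that. The margin is narrowest for 16S, where H. haemolyticus is very close, so that prediction leans most on your choice of region. Ordinary oral organisms offer little that resembles the P1 or chlamydial ompA targets, and unrelated background DNA should neither activate Cas12a nor hide an abundant template.

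So, with the regions specific as described, the first reading holds. Both C. pneumoniae ompA duplicates should be strongly fluorescent, approaching their positive control, while the M. pneumoniae P1, S. pneumoniae lytA and H. influenzae 16S tubes should stay near their own no-template controls.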